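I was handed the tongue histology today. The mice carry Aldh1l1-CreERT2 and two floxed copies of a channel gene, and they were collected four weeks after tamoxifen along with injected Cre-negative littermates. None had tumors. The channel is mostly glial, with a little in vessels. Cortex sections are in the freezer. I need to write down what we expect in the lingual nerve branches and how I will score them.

My first impulse was to write "unchanged," since we bought this line for astrocytes. But Aldh1l1 shows up in S100-positive tongue Schwann cells, and the driver can cut floxed protein staining in these nerves. I will write "lower in Cre-positive mice," provided the channel turns over within our interval.

I cannot promise how much lower. The support is staining for one protein, and the colocalization was in tumor-bearing tissue, whereas ours is healthy. My first slides will therefore get Aldh1l1 and S100. I will also ask whether we have reporter mice for counting recombined SOX10-positive cells.

If I pick nerves by channel staining, I will overlook those that lost it. I will outline them by neurofilament, take the S100-positive area within each, subtract background, and compare one mean per mouse across genotypes. Vessels should stay bright, so leftover signal need not mean failure.

If nothing changes, I will check induction in the frozen cortex and test nerve for the recombined allele before saying that Schwann cells escaped.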